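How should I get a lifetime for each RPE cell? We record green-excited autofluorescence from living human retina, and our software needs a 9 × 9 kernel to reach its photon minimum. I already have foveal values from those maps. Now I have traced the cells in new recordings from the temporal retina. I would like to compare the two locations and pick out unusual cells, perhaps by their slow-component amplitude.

Put both locations through the same analysis, starting from raw photons. Fitting once per cell suits your data, but expect longer lifetimes than your kernels gave. Switching only the temporal recordings could create a false regional difference, even with χ² near 1 everywhere.

For each complete cell, drop the one-pixel rim and combine the remaining histograms into h(t). Require 300 photons, fit a biexponential by maximum likelihood, and take τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂).

Then run kernel fits on those same recordings and report the paired gap. Not every lab finds the same behavior, so don't borrow a correction. One untested explanation is that kernels undersample the late tail. You can check by randomly subsampling cells to kernel counts, which should shorten τm if that is right. Try a second estimator too, as the gap can depend on the fitter.

Don't pick unusual cells by slow amplitude, which repeats badly even in pooled fits. Use the much steadier phasor coordinates, g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), with ω = 2π × repetition rate. Confirm your candidates on a repeat scan.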